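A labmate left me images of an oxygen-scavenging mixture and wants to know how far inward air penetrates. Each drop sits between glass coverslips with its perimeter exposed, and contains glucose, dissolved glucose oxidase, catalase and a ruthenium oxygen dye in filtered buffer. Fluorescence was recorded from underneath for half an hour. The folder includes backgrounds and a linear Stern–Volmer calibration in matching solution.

With a quenched dye, any lost light reads as extra oxygen. That causes trouble in dense bacterial drops, where anoxic cells stop swimming and settle in the light path. My oxygen consumer is a dissolved enzyme, however, so no layer forms when oxygen runs out. I can convert the entire drop, centre included. After subtracting background, I will divide by the air-saturated signal to obtain F and use c/c_sat = (F₀/F − 1)/(F₀ − 1), with F₀ the oxygen-free ratio. The radial profile will then give the penetration distance.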